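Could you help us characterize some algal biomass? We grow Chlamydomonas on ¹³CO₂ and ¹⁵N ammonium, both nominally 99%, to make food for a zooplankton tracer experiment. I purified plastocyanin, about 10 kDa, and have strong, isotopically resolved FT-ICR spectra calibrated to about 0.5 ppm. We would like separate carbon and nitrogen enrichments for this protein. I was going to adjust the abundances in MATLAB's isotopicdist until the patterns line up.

Your envelope arises mostly because each molecule retains a few light atoms at random. Leftover ¹²C and ¹⁴N lower its mass by amounts only 6.3 mDa apart, so distinguishing them takes 1 ppm accuracy in both spectrum and model. Your spectrum qualifies, but isotopicdist with just the abundances altered may miss by 15 ppm or more.

Switch to emass, a direct centroid calculator. The isotopicdist problem is only lightly documented, so try both at 100% labeling. They should return your unlabeled monoisotopic mass plus 1.0033548 Da for each carbon and 0.9970349 Da for each nitrogen, comfortably within 1 ppm. Do not patch a failure with a constant shift.

Next, step through enrichment pairs, narrowing to 0.1 percentage point. Set each pattern's tallest peak to 100, match within 1 ppm, and enter zero for predicted peaks you did not observe. Take the lowest root mean square intensity error, provided it forms a tight well under about 10 inside the grid. If older, less labeled cells have left an extra low-mass tail, quote a range.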